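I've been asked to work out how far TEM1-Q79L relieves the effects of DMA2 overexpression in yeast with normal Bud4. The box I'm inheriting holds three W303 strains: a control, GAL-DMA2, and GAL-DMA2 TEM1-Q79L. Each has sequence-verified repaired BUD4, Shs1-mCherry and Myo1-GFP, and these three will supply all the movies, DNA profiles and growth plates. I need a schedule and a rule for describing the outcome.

My first thought is whether the assays will describe the same cells. Trouble comes when movies from repaired strains are paired with cytometry from ordinary W303. TEM1-Q79L restores septin clearance and growth in both, but full division by cytometry only with the native truncation, so the pairing exaggerates the rescue. Here one verified set supplies everything, and the question concerns normal Bud4. The design is right, and I can use the box as it stands.

I'll begin with the movies. After about an hour and a half in galactose, I'll image each strain at 30 °C for two hours, at two-minute intervals. For every cell I can follow, I'll note whether Shs1 leaves the neck and, independently, whether the Myo1 ring closes.

The plates can go in on the same day. Serial dilutions on glucose and galactose will give me growth, which gets a separate entry in my table.

Next comes the DNA time course. I'll grow the three strains in raffinose, block them in G1, and add 1% galactose with 30 minutes of the block remaining. Then I'll release into raffinose plus galactose at 30 °C and fix samples until well after the control has divided. I'm looking for 1C cells to reappear, with the control defining normal and GAL-DMA2 defining the defect.

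With this allele, I expect the suppressed strain to grow, and most of its cells to clear septins and constrict, without a normal 1C return. I'll save extra fixed cells for wall digestion, since an attached pair passes through the instrument as one event. That will tell me whether to describe them as merely unseparated.

Partial rescue would be a valid answer to the question I was given. I'll streak the three strains today, book both instruments, and report the four outcomes for cells with wild-type Bud4.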